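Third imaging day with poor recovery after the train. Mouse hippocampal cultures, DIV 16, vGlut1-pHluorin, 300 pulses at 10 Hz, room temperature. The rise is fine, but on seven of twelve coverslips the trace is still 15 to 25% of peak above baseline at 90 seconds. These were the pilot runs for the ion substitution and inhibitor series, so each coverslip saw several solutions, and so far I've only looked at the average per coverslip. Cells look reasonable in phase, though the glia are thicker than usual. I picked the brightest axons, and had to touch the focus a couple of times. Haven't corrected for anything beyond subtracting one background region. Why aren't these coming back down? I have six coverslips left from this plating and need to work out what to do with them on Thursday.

My best bet is that the averages mix normal recovery with trials slowed by your substitutions or inhibitors, including incomplete washout. Before Thursday, plot each train in order, starting with those recorded before any treatment. That should separate the main possibilities:

- If untreated trains recover and later ones don't, suspect treatment, carryover or rundown. Use one treatment per coverslip and flush the lines between them. Bafilomycin, if you used it, effectively doesn't wash out. If the plateau appears only where gluconate replaced chloride, try 5 mM HEPES or methanesulfonate, since trapped buffer can limit reacidification in low chloride.
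- If even untreated traces are still falling at 90 seconds, you may just be stopping early. Clearing 300 pulses at room temperature takes time, so shorten the train and record longer.
- If the offset appears at a refocus or also shows beside the boutons, it's optical. Thick glia make one background region unreliable, so register the movies, subtract local background and exclude refocused trials.
- If the brightest axons recover worst, suspect overexpression or unhealthy cells. Choose boutons by their response to a short test train instead.

On Thursday, let the rig and solutions equilibrate, then run two coverslips in fresh normal saline with 10 µM CNQX and 50 µM AP5 to prevent recurrent firing. Give 100, 300 and 100 pulses at 10 Hz, five minutes apart, recording 20 seconds of baseline and three minutes of recovery. Include an unstimulated movie to measure drift and bleaching.

If both recover, use the other four for your most important comparison, each with control, one treatment and washout.

If a plateau remains, briefly apply pH 5.5 MES saline before the train and again during the plateau. Reaching the same floor both times means the excess is on the surface, whereas a higher second floor suggests internalized reporter that hasn't reacidified. Try the third coverslip at 34 to 35 °C. If even 100 pulses won't recover there, use the rest to practice solution exchanges and save the series for a fresh plating.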